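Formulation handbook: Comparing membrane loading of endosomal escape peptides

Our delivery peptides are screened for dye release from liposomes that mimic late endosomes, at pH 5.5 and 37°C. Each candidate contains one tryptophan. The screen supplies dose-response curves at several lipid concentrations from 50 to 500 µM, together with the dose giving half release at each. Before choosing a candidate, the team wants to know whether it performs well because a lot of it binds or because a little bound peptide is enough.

Base this decision on free peptide measured from tryptophan spectra. Fitting half-release doses against lipid gives only apparent binding parameters, even when the line is excellent. The resulting partition coefficient can be severalfold higher than the spectral one, enough to turn a bound minority into an apparent majority. One possible reason is that release also depends on insertion and defect formation.

1. Prepare dye-free samples spanning the screen's peptide and lipid concentrations before any dilution. Match buffer, pH, temperature and incubation time, because binding depends on conditions and can take an hour to equilibrate.
2. Excite at 280 nm and collect full emission spectra with stirring. Subtract matching liposome blanks so that background is not fitted as peptide.
3. Fit a known concentration of each candidate in buffer with one log-normal band, usually peaking near 355 nm. This calibrates the free signal.
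4. Fit every sample with two log-normal bands. Hold the free band's position and width at the reference values and vary its amplitude. Let the bound band's amplitude, position and width vary, so that no fully bound reference is needed.
5. Calculate free peptide as F = reference concentration × (sample free-band amplitude/reference amplitude). The remainder is bound, so with total peptide P and lipid L, loading is x = (P − F)/L. The mole-fraction partition coefficient is K = xW/F, where W is 55.3 M. Keep the units consistent.
6. Confirm that x lies between zero and P/L and that the bound band is blue-shifted, to about 330–335 nm for buried tryptophan. Without a shift, this method cannot separate the populations.
7. Check for aggregation by dynamic light scattering at your working concentrations, since aggregates can distort spectra.
8. Interpolate x at each half-release dose instead of imposing one K, which can vary non-monotonically with peptide and lipid. The candidate with lower x achieves the same release with less bound peptide.
9. Compare the spectral and leakage coefficients for each candidate. Evidence for the gap is narrow and its cause is unproven, so never use a fixed correction factor.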